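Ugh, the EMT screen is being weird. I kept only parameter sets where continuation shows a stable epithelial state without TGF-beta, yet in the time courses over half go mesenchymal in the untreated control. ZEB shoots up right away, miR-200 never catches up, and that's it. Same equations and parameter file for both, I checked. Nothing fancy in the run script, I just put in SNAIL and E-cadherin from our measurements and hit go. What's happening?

Your runs probably start in the mesenchymal basin. Continuation shows that a stable epithelial state exists, but a bistable model needn't reach it. If you set only SNAIL and E-cadherin, miR-200 probably defaults to zero, leaving ZEB free to take over.

Take one failing parameter set and start every species at its epithelial steady state from continuation. If it stays flat, do that for each set, then add TGF-beta. Use your measurements to filter those states, since pasting in a differently scaled SNAIL value can itself flip the switch.

If it still switches, print the derivatives at time zero. Values well away from zero suggest a leftover TGF-beta input or misordered species. If they're essentially zero, recheck the eigenvalues and whether you're right beside the fold.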